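How specific is a tool that has only been checked in the expected places? A fruit fly "brain" driver may also switch on neurons in the nerve cord. Those probably cause a drop in sleep that looks like the brain's own rebound, and blocking cord expression separates the two effects.

Likewise, a mouse line for deleting genes in brown fat passes RNA tests on likely organs. A broad survey with a fluorescent reporter nevertheless reveals activity in a few cells of the brain's choroid plexus. Both exceptions take a different kind of test to uncover.

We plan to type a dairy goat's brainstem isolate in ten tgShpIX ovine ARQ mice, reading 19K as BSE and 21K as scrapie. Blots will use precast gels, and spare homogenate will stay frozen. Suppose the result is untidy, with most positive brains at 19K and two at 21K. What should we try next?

This reading trusts a sign to have only one source, when a wider survey often finds a second. The 21K band corresponds to the driver, and BSE to the overlooked tissue, so we might wrongly declare scrapie contamination.

Reference goat BSE itself can give this split in tgShpIX, despite uniform 19K in the same-sequence tg501 line. Unlike the fly's cord, the complication cannot simply be switched off by changing lines, because some scrapie also gives 19K in ARQ mice.

1. Test the original homogenate in ovine VRQ and bovine PrP mice too, with references for every line.
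2. Flag it as BSE-like if transmission efficiency is lower in VRQ than in both others.
3. Blot brains individually. In bovine PrP mice, BSE should be mostly diglycosylated.
4. Report conflicting results, or poor transmission everywhere, as inconclusive.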